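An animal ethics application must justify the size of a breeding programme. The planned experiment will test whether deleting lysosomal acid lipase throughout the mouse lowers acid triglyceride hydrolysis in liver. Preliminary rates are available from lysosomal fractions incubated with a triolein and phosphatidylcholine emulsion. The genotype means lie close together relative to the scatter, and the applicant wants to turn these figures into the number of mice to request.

Begin with what each rate contains. On emulsion e, write

wild type = a(e)L + Rw(e), and knockout = Rk(e).

Here L is fully stimulated lysosomal acid lipase activity, a is the fraction that the emulsion supports, and R represents other acid lipases. Subtraction gives

Δ = a(e)L − [Rk(e) − Rw(e)].

Phosphatidylcholine alone makes a small, because this enzyme needs negatively charged phospholipids, while R persists. Compensation or altered fraction composition may cancel the remaining difference. Since 80% power requires about

n = 16(SD/Δ)² + 1

mice per group, the request grows without limit as Δ approaches zero.

The remedy is therefore to increase a. Repeat the pilot with 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and optionally 17 µM bis(monoacylglycero)phosphate, alongside the original mixture. Include 20 µM Lalistat 2, so that the activity removed estimates aL and the activity left estimates R.

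Calculate n from the charged emulsion's Δ and SD. Heterozygous crosses then require about 4n pups to yield n knockouts. The extent of masking is poorly established across models and diets, so pilot the ones named in the application.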